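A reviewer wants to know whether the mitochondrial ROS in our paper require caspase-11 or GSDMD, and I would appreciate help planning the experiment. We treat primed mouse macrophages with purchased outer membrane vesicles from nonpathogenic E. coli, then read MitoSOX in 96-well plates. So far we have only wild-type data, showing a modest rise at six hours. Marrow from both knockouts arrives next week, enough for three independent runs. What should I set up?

Run all three genotypes with and without glycine. Your wild-type cells can undergo pyroptosis while the knockouts largely survive, so an ordinary plate would compare depleted wells with full ones. Losing about half the wild-type cells would erase a twofold difference. Glycine keeps cells from rupturing but leaves GSDMD pores functional, preserving the process your reviewer is asking about.

1. Give each genotype four conditions: no vesicles, vesicles, glycine alone, and vesicles plus glycine. Reserve wells for blanks and complete lysis.
2. Add glycine to 5 mM one hour ahead of the vesicles. Keep that concentration in replacement medium, dye, washes and imaging buffer.
3. At six hours, take supernatant for lactate dehydrogenase (LDH) before adding dye. Express release as 100 × (sample − unstimulated)/(fully lysed − unstimulated).
4. Confirm that wild type with glycine releases about as little LDH as the knockouts. Pilot this now, because the method rests on limited work in infected macrophages. If a gap remains, use fewer vesicles or an earlier endpoint. SYTOX is no substitute, since it enters protected cells through their pores.
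5. Incubate with 2 µM MitoSOX at 37°C for 30 minutes, rinse gently, and measure at 510/580 nm.
6. Remove background and divide by the unstimulated value for that genotype and glycine condition. Test the interaction in a two-way ANOVA, treating independent runs as replicates.
7. Verify similar cell counts, as glycine cannot correct detachment or apoptosis. Check that it leaves baseline fluorescence alone and that 20 µM MitoTEMPO, given an hour before vesicles, lowers the response. Examine some wells for nuclear staining.

If protection lifts wild type above the knockouts, report support for a caspase-11 and GSDMD contribution, without claiming direct mitochondrial damage. If the signals remain alike with LDH matched, you have better grounds to say that neither contributes greatly at that endpoint.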